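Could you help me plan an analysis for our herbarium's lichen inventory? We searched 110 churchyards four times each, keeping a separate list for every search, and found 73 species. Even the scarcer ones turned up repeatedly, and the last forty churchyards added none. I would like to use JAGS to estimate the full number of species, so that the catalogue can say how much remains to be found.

First, gauge completeness: pilot a data-augmented occupancy model and average the miss probability, [1 − ψ(1 − (1 − p)^4)]^110, over the community's occupancy (ψ) and detection (p) distributions.

Near zero, expect trouble. Under a Beta(0.001, 1) inclusion prior in JAGS, this is where sluggish inclusion indicators produce the worst richness R-hats, exceeding 1.5 and sometimes infinite. Running longer may fail, so disperse the initial indicators, check hyperparameters separately, view each chain's richness trace and disclose persistent sticking.

Above roughly 15–20%, mixing is usually easier, but totals are wide and often inflated despite convergence.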